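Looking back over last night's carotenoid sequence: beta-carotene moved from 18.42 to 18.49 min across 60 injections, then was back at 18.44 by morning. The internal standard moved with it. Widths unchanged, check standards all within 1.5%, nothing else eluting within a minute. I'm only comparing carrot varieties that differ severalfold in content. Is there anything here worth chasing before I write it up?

No, go ahead and write it up. A shift of 0.07 min is about 0.4% of the retention time, which is very good stability over 60 injections.

The likeliest explanation is that the lab cooled slightly overnight and warmed again toward morning. Carotenoid retention is sensitive to temperature, and a fraction of a degree at the column could account for this much movement. The internal standard moving in step fits that picture.

What matters for your comparison is whether the peak was correctly assigned and measured. With nothing else within a minute, unchanged widths and check standards within 1.5%, you have good evidence on both counts. That error is tiny beside severalfold differences, so there is no reason to rerun or correct anything. Variation between individual carrots will probably be much larger, so base your error bars and statistics on independent roots or plots, averaging any repeat injections first.

For the methods section, you could say: "Beta-carotene retention ranged from 18.42 to 18.49 min over 60 injections, and all check standards were within 1.5% of their expected values."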